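When does seeing little mean that little has happened? Bacterial colonies are sometimes ranked for capsule production by their sliminess. Slime, however, probably reflects polymer that has been shed, so a vigorous producer that keeps its coat attached can be ranked low. Measuring the capsule transcripts avoids this.

Similarly, immune receptors are screened by whether T cells bearing them multiply on meeting tumour cells. Some receptors that direct killing fail this screen, possibly because division needs stimulation that the tumour doesn't supply. Each method quietly adds a second qualification to the one being tested.

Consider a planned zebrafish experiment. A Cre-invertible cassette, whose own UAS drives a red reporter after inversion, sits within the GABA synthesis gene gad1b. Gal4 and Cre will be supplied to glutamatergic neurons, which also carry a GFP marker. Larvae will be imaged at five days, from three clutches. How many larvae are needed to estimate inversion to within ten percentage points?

Any sample size presumes that the event reliably produces its sign. Where the sign has a separate requirement, replication only makes an underestimate more precise. Inversion here corresponds to capsule production or killing, and fluorescence to slime or division. The added qualification may be an active host locus, which these neurons are unlikely to offer. Efficient recombination could then be reported as none.

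In flies, FlpStop reporters within Gad1 or VGlut stay dark in cholinergic Mi1 neurons, while those within ChAT or Rdl label most, probably because a silent gene silences its insert. For fish this is only a suspicion, so postpone the calculation. Check gad1b expression in the target cells, cross the allele to a broad neuronal driver with Cre, and test the specific driver on a reporter known to work there. If both controls label but the pairing stays dark, keep the line, measure inversion by quantitative orientation-specific PCR on sorted green cells, and base replication on that assay's variation.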